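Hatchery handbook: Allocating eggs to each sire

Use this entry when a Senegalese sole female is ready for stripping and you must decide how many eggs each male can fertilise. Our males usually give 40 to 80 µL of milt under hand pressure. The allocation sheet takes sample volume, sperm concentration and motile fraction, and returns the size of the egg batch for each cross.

1. Fill the syringe tip with 160 µL of modified Leibovitz extender beforehand. Urine is practically unavoidable, and minutes spent undiluted leave fewer motile sperm to allocate.
2. Aspirate each drop straight into it, urine included, and mix gently. Sorting drops wastes usable sperm.
3. Only then measure, subtracting the preload to find milt volume. Top up to four parts extender per part milt to standardise dilution.
4. Chill, and assess just before fertilising, because motility fades within hours. Allocate eggs by motile sperm available: diluted volume × its concentration × motile fraction.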